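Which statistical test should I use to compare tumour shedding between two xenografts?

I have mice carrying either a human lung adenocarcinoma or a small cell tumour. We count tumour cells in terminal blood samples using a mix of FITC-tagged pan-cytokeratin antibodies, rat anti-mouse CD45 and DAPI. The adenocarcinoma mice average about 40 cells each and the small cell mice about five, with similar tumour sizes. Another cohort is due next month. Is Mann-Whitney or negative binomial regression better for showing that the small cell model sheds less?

Neither test can separate less shedding from fainter staining. If your small cell model is low in cytokeratin, even a broad mix of direct conjugates could undercount it roughly tenfold, enough to explain your gap.

For the next cohort, boost brightness with unconjugated mouse IgG1 cytokeratin antibodies, followed after washing by Alexa Fluor 488 anti-mouse IgG1. Use Fc block, a CD45 antibody of another subclass and a secondary cross-adsorbed against rat, then confirm that leukocytes from tumour-free mice stay dark in green. Measure each model's recovery from spiked blood before comparing shedding.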